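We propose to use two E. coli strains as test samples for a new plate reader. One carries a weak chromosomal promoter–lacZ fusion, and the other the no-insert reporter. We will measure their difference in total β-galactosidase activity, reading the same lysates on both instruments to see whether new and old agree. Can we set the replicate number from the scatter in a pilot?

A faint signal is being compared with a control that has its own output, which can conceal an effect. Light alone can similarly flatten control mice's maze preference and hide an optogenetic deficit.

That trouble requires the control to stand for what would happen without the thing being tested. In a promoter search it does: the no-insert strain can exceed the fragment's true background, so a tie stays unresolved until a −10 point mutant supplies the baseline.

Here, however, nothing is being attributed to the promoter. Both instruments see the same lysates, and enzyme counts equally whatever transcript produced it. Keep the two strains, estimate the scatter of the paired instrument differences in your pilot, and choose enough replicates to detect the smallest disagreement that matters.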